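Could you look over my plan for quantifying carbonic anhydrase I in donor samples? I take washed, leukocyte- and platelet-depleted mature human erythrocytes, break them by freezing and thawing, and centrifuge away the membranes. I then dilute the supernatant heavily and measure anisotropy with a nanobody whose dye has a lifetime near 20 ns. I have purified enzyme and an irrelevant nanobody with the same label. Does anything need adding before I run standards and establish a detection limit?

Mature human erythrocytes have no nucleus, mitochondria or ribosomes, and you have removed the white cells. In freeze-thaw lysates of nucleated cells, DNA and RNA stay dissolved after centrifugation and can raise the free probe's anisotropy, making nuclease treatment the first job. Your samples have no DNA to speak of and very little RNA, so go ahead without digestion.

Hemoglobin is the component to watch, because it absorbs visible light. Choose a dilution that gives low absorbance at your excitation and emission wavelengths, and read probe-free lysate to check optical background. Incubate samples with probe for 10 minutes, and subtract the anisotropy of parallel wells containing the irrelevant nanobody.

Prepare standards below saturation in lysate immunodepleted of the enzyme, keeping the hemoglobin concentration equal across wells. Check recovery by adding a known amount of enzyme to a donor sample. Finally, take the standard deviation of replicate depleted blanks, multiply by 3.3, and divide by the initial calibration slope. That is your detection limit in the well, which you can scale by the dilution factor.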